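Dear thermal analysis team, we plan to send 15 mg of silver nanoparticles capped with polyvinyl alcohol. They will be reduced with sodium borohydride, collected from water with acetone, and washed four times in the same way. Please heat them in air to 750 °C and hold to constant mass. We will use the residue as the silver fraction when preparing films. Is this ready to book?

Unburnt polymer is the usual concern, but your hold in air takes care of that. What gives us pause is that an unselective measurement will be reported as one substance. Whatever else enters such a reading is added to that substance's account. Cell biologists meet this when they trap cysteine with a capping reagent: it also draws cysteine out of a bound pool, so the "free" amount reads high.

Your extra pool would be anything besides silver that won't burn, and it would leave your films below their stated loading.

Spent borohydride forms sodium borate, which is poorly soluble in acetone-rich mixtures and can follow the particles through all four washes. It survives our furnace, so the plateau can only give you a ceiling for silver. Please add a nitric acid digest of a weighed portion, with silver measured by plasma emission spectroscopy. Then calculate the powder for each film as the target silver mass divided by that assayed fraction.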